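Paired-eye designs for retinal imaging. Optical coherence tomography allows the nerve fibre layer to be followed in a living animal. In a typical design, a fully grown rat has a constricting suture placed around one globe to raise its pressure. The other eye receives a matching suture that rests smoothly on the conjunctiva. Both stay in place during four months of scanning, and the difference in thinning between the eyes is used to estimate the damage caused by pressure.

Pairing works only if the comparison eye stays normotensive. A smoothly resting loop can roughly double pressure within three to five weeks, even after the eye has stopped growing. Both retinas may then thin, concealing part of the damage. Tie the control loop so loosely that gaps show beneath its exposed segments once the knot is finished. Neither forceps clearance nor a normal postoperative reading is sufficient. Measure both eyes weekly, and accept pairs by a criterion chosen beforehand, such as at least 80% of control readings below 20 mmHg, checked against local baselines.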